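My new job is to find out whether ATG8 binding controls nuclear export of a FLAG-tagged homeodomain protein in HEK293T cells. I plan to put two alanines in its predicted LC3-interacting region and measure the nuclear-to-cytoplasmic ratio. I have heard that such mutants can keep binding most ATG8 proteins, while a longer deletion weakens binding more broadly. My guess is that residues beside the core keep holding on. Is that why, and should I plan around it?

Flank contacts are the likely reason, though leftover core contacts or a changed shape in the deletion could explain it too. The effect itself is clear in overexpressed LMX1B: two alanines weaken LC3B binding but largely spare four paralogs and function. My protein may differ, so I need to check.

Counting the aromatic residue as 0, I will build the 0/+3 alanine mutant and a −1 through +8 deletion, then pull down both beside wild type with all six paralogs. I will measure export with whichever binds every wild-type partner much less, preferring the alanines, and seek another site if neither does.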